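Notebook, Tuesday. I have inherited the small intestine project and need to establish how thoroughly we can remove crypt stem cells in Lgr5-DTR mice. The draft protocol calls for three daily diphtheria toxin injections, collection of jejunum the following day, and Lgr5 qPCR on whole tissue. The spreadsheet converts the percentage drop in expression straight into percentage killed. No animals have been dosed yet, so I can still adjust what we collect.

Lgr5 abundance reflects niche signaling as well as cell number, because the gene is a Wnt target. In stomach corpus, this schedule can eliminate nearly all chief cells without lowering Lgr5 at all, seemingly because gland and isthmus survivors turn it up. There I would judge killing by loss of cells stained for gastric intrinsic factor. An Lgr5 in situ probe would just pick up the induced transcripts too.

I cannot assume that jejunum behaves likewise. Even the stomach evidence is thin, with conflicting results between labs, so I need my own check.

I will collect treated and vehicle tissue a day after the first dose and a day after the third. On well-oriented sections, I will count crypt base cells with an independent marker such as OLFM4, then confirm histologically that the slender cells between Paneth cells are missing. My estimate will be 1 − (cells per crypt ÷ vehicle mean).

I will run Lgr5 qPCR on adjacent tissue. If it tracks those counts, we can keep it. Otherwise, the spreadsheet gets the counts.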